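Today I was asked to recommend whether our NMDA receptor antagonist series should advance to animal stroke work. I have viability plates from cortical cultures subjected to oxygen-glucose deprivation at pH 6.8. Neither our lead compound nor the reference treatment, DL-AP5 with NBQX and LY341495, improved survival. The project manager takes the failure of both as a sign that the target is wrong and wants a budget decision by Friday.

I will recommend holding the decision until we rerun the plates with pure D-AP5 and an ASIC1a control. Our reference cannot settle the question, because its L-AP5 strengthens currents through that acid-sensing channel at mildly acidic pH.

Would a new bottle be enough? I doubt it. Receptor blockade during deprivation can push extracellular glutamate up severalfold, and glutamate itself potentiates ASIC1a. Even a perfectly selective compound might close one route to death while feeding another.

I need vehicle, 50 µM D-AP5 and our lead, each in wild-type and ASIC1a knockout cultures. If knockouts are unavailable, I will run each with and without 100 ng/mL psalmotoxin-1. I will match pH to 0.02 units after dosing and collect medium for a glutamate assay.

Rescue that emerges only without ASIC1a activity would suggest a valid target whose benefit was masked, and would favor exploring combined treatment. No rescue in either background would be better grounds for stopping. The evidence behind this concern is narrow, so our own controls should decide where the money goes.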